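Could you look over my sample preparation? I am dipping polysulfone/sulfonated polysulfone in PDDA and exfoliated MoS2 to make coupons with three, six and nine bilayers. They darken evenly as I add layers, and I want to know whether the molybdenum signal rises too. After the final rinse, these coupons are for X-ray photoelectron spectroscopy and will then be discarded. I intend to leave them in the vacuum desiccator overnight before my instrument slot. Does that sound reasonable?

Yes, use the desiccator as planned. Special handling matters when these coatings are headed for water storage and filtration. There, a never-dried film can come loose, while a fully dried support stops passing water well, so a short partial drying is the compromise. Your coupons end their lives in the spectrometer. They face no storage bath and need no permeability, and the instrument requires dry samples.

Finish with a gentle deionized water rinse to remove residual salts. Drain each coupon from one edge, lay it face up in a clean dish, and dry it thoroughly under vacuum. Prepare an uncoated support alongside the others.

Mount the samples without touching their faces, and use charge neutralization. Collect survey scans and detailed molybdenum, sulfur, nitrogen and carbon spectra at several spots. Track molybdenum as you intended, since the support also contains sulfur, and account for the neighboring sulfur 2s signal when fitting molybdenum 3d. The technique probes only the outer several nanometers, so the signal may level off while the film is still growing.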